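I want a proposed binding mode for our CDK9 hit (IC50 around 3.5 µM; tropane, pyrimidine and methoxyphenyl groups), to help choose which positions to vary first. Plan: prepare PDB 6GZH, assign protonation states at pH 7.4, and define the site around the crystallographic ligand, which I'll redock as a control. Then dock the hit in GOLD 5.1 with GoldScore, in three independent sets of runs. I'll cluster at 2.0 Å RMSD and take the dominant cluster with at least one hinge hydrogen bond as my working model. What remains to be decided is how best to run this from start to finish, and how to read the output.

Could the pose fall apart once the protein and ligand move? It could, but that would matter most if I were claiming a structure or predicting affinities. I am only choosing the first analogues, hinge binding strongly constrains the plausible orientations, and a wrong choice costs a few compounds that are informative anyway. Molecular dynamics would be unlikely to change that list, since incorrect poses can also survive a simulation. Docking is sufficient for this decision.

For preparation, I'll remove the ligand and nonessential solvent, check the pocket for incomplete side chains, add hydrogens and inspect histidine states. I'll build the hit with the correct stereochemistry and sensible tropane conformers, protonating its nitrogen if it is a basic amine. The site will cover residues within about 6 to 8 Å of the crystallographic ligand.

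Redocking comes first, starting from a freshly generated conformer. A top-ranked pose within 2.0 Å heavy-atom RMSD, with the hinge contacts recovered, passes. I'll then use the same settings for three sets of about 50 runs on the hit, with early termination off and no hinge constraint.

After clustering at 2.0 Å, I'll check that the same cluster dominates each set. I expect a hydrogen bond to the Cys106 backbone, plausibly from a pyrimidine nitrogen, and will inspect packing near Phe103 and Leu156 and possible polar contacts with Lys48, Asp109 and Asp167. Strained poses or buried, unpaired charges count against a cluster. GoldScore only ranks poses and says little about potency. If two clusters tie, I'll include an analogue that distinguishes them.

I'll proceed as planned and take a well-scored representative of the dominant hinge-bound cluster as the working model. I'll keep its hinge-binding atoms, vary solvent-facing positions first for physical properties, and try small substituents facing unfilled pocket space for potency.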